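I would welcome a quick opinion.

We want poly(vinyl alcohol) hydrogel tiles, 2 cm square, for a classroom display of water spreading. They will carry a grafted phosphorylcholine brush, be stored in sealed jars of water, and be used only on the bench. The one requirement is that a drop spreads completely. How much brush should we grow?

Drying out would be the common worry, but your jars take care of it.

Growing a generous layer does resemble cases where overdoing a step backfires, as when excessive sonication weakens a bacterial extract for making protein. On implants, thick brushes of this polymer can worsen fibrosis despite perfect wetting, probably because they are rough, so one limits them to about ten units.

That harm needs living tissue to build a capsule, and your tiles will never meet any. Wetting is itself your goal, and a short brush would barely improve it.

Grow a thick one in the ordinary way. Leave out free initiator, let the layer reach a micrometre or more, wash it, and accept the tiles when a drop spreads flat.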